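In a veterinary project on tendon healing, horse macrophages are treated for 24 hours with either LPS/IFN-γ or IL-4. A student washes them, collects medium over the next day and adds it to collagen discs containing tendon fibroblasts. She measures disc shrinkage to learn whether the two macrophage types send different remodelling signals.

**Why might she miss a real difference?**

Washing discards the early inflammatory cytokines, including TNF-α, and the cells may not replenish them. Evidence from human cells is sparse and may not transfer, so she should assay both days' media.

**What should she put on the discs if those cytokines vanish?**

She should use recombinant equine factors mixed at each type's measured 0–24 hour concentrations, without the polarising treatments, which can themselves change shrinkage.

**How can she trust those mixtures?**

Adding the treatments back should reproduce the shrinkage caused by genuine 0–24 hour medium. She can then compare the mixtures alone.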